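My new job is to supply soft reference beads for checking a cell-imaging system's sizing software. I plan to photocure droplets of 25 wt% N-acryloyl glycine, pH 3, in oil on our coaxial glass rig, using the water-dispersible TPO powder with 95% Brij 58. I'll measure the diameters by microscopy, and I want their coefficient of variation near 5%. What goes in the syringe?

Ordinarily I'd copy the film loading of 0.1 wt% powder, but in these droplets that means size variation above 50%, which is useless for a reference. The surfactant upsetting droplet formation is the likeliest culprit. At 0.001 wt%, with the flows tuned, I can expect about 5%. I won't be sacrificing the cure, either, since roughly 20 minutes of in-line UV converts over 90% of the monomer. I'll mix at 0.001 wt%, and if the beads seem undercured, my first change will be longer illumination.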